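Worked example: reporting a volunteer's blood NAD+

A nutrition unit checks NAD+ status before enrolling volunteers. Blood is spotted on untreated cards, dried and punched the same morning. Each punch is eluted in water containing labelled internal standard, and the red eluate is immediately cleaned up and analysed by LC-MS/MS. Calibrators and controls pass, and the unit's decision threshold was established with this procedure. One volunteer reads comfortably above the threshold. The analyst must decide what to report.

A hasty verdict of "possibly inflated, collect again" would discard a sound measurement. Inflation is a concern when water eluates from untreated cards are stored. Over weeks, even at −20 °C, their NAD+ can double or more, probably because enzymes remain active. A high value then cannot exclude deficiency. Laboratories that store extracts prevent this by first adding two volumes of acetonitrile or by collecting on guanidinium-coated cards.

Here the eluate was analysed immediately. Its colour shows that protein left the paper, but there was no storage period in which NAD+ could accumulate. The ordinary calculation therefore applies.

1. Divide the NAD+ peak area by the internal standard peak area.
2. Convert this ratio using the calibration line: concentration = (ratio − intercept) / slope.
3. Apply any dilution or blood volume factor not already covered by the calibrators.
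4. Compare the result with the unit's threshold.

Any loss during the short time on the card would lower the value, so it cannot explain a high one. The analyst reports the concentration as measured and states that it does not indicate deficiency.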